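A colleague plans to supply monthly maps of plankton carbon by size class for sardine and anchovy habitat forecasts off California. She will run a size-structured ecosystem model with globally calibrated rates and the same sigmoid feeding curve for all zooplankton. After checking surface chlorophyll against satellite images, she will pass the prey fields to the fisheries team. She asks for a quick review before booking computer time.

Simulations with similar chlorophyll can contain very different prey. In at least one California Current model, sigmoid grazing improves chlorophyll over a plain Ivlev refuge, yet diatoms come last in biomass and tiny cyanobacteria lead for most or all of the year. She should therefore compare coastal carbon by group with ship observations before delivering anything.

If diatoms are deficient, a higher common threshold is a poor bet, since it leaves them last in that model. What makes them dominant inshore is a separate threshold for each grazer, T = 0.012·V^0.27 mmol C/m³, with volume V in µm³. She should rerun once, swapping only the saturation and refuge factors for X/(X + k)·(1 − exp(−ΛX)). Here X is preference-weighted total prey minus T, floored at zero, k is the half-saturation constant, and Λ is 1 m³/mmol C.

She should expect few large zooplankton, a serious cost when forecasting food for anchovy. I recommend releasing revised fields only if diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and grazer sizes are all close enough to observations. Failing that, she should hold delivery and examine nutrient supply, growth, grazing, switching and mortality.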